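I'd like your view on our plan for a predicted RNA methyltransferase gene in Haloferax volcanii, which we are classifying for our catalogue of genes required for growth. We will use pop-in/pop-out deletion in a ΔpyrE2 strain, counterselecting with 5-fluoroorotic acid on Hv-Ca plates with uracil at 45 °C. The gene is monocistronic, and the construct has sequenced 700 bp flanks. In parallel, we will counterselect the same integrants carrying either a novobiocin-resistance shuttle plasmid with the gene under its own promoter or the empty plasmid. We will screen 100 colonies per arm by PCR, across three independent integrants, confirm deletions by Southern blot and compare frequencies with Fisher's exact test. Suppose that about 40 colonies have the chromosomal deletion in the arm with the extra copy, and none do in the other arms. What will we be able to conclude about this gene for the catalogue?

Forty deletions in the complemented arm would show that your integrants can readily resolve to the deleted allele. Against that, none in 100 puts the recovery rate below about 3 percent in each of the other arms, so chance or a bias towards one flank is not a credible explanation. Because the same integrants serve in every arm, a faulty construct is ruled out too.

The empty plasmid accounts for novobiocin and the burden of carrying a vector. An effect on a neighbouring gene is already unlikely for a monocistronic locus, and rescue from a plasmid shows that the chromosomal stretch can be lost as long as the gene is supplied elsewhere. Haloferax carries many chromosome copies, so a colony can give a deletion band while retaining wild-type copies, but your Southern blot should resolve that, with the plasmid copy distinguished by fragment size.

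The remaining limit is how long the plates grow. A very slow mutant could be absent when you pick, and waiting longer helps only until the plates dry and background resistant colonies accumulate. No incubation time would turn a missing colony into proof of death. Does a missing colony even prove poor growth? To be counted, a mutant must arise among wild-type siblings, shed its remaining intact chromosomes and withstand 5-fluoroorotic acid. A second copy could improve its chances at any of these steps even if an established null grows normally. Nothing in the three arms separates those possibilities, so there is a real risk of cataloguing a dispensable gene.

Your result would support the statement that deletions were recovered only with a complementing copy. To classify the gene, I would add a plasmid loss experiment. Passage a verified deletion strain without novobiocin or 5-fluoroorotic acid in Hv-Ca with uracil at 45 °C, then look for colonies that have become sensitive to novobiocin. Run a sibling with the same plasmid and an intact chromosomal gene alongside, since a very stable plasmid would make failure uninformative, and blot any cured mutants to confirm that the gene is gone.

List the gene if only the sibling readily loses the plasmid. If the mutant also loses it and grows well, leave the gene out.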